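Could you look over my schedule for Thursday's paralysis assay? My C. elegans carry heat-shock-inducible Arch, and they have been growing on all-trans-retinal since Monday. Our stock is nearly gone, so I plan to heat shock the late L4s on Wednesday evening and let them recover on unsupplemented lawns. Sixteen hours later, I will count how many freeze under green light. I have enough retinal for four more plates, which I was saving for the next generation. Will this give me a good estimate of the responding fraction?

Use those four plates for Wednesday's recovery, with 500 µM retinal in the bacteria, and leave the worms there in darkness until testing. Otherwise, expect virtually none to freeze. Stored retinal apparently runs low in roughly 6 hours, well before Arch reaches full activity at roughly 12. Feeding counts when the protein is there to capture it, and once loaded, Arch stays usable for a day or longer. These timings are only loosely established, so keep some worms on plain lawns for comparison. Giving them retinal for 3 hours, a day after induction, should restore freezing.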